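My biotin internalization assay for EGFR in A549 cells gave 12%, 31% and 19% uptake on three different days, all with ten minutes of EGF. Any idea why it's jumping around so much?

My best bet is inconsistent warming, since EGFR uptake changes steeply over ten minutes, but stripping and quantification can also cause this spread.

- Warm plates in a 37 °C water bath with prewarmed medium, and stop in ice-cold buffer.
- Make the stripping solution fresh, and subtract a zero-minute stripped control, ideally below 5% of total.
- Load 10%, 25% and 50% of the surface total, since a saturated reference inflates uptake.
- Match confluence and starvation time, and use single-use EGF aliquots.

Check your old zero-minute lanes first, if you have them, because background that tracks uptake implicates stripping. Then run triplicates on one day. Scatter points to handling, while tight agreement points to cells or reagents changing between days.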